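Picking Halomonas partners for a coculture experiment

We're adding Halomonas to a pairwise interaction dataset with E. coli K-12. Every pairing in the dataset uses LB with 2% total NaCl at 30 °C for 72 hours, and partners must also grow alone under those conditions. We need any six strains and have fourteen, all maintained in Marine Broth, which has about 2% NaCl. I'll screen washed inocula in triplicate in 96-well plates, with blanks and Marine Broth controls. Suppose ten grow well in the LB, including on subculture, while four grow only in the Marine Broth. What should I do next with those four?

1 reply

It depends on whether those four failures say anything about the ten you could use. Your two media match roughly in NaCl, but Marine Broth also supplies much more magnesium and calcium, along with sulfate, iron and trace salts. It is also less rich and usually slightly more alkaline. Any of those could explain the split, so you couldn't attribute it to salinity. Finding the cause wouldn't change your choice, however, because a strain rescued by supplemented LB would still be ineligible for a dataset with a fixed medium.

The more relevant worry is that the ten are living on something brought over from their maintenance medium. You have already covered that: washing removes most of the carryover, and subculture dilutes what remains, including reserves inside the cells. Good growth after both, in triplicate and against blanks, is convincing evidence that the LB supports them.

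Could the four be false negatives? Washing can injure salt-dependent cells, but growth of the same washed inocula in Marine Broth shows that you delivered live ones. They might adapt to LB given longer, yet your assay ends at 72 hours. Even wrongly rejecting one costs you little when you have four more qualifying strains than you need.

That leaves selection bias. Strains that grow in LB may interact with E. coli differently from those that need something closer to seawater. This would matter if you wanted a representative survey of the genus, or were looking for strains that E. coli can rescue. You need any six, though, and independent growth is an entry requirement for every partner, so the same filter applies throughout the dataset.

I'd therefore do no further experiments on the four, and I'm very sure that is the right trade for your purpose. Mark them in the screening results as not growing under the assay conditions, leave them in your collection, and take six of the ten forward into the cocultures.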